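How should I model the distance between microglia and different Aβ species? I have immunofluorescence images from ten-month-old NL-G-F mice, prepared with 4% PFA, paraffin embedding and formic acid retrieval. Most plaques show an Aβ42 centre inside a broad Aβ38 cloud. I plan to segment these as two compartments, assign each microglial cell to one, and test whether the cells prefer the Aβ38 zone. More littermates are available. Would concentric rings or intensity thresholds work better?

Either choice could report a microglial preference for a compartment created during tissue preparation. In these mice, PFA followed by formic acid can leave Aβ38 smeared around the core. Aβ42 changes little, so a convincing centre does not validate the cloud.

Establish the boundaries with your littermates first.

1. Mix Davidson's fluid from 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. It gives solid plaques in this line.
2. Perfuse with saline and immerse the tissue at once for a day, starting with twenty volumes at room temperature. For a few mice, fix the opposite hemisphere in PFA.
3. Embed, section at about 6 µm, dewax and give four minutes in 98% formic acid.
4. Label Aβ38 and Aβ42 together, and compare hemispheres without changing the microscope settings.

If the cloud tightens with Davidson's, drop it as a biological compartment and measure distances from the preserved plaque edge. Pilot your microglial antibody in that fixative too. Support for the effect is only qualitative, so there is no correction factor for your existing images.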